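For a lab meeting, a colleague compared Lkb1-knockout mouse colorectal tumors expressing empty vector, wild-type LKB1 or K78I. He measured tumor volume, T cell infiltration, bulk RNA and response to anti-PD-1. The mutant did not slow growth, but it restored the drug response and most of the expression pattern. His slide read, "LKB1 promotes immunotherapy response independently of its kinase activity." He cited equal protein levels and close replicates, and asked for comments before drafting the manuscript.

The slide goes beyond the data, because K78I reportedly retains about 10% of wild-type activity. A phenotype that needs only a little phosphorylation can recover fully while a more demanding one stays at knockout levels. The growth curves therefore cannot certify that the enzyme is dead, and neither equal protein nor close replicates can do so.

The most important fix is to add D194A, which lacks the magnesium-binding aspartate and is inactive. He should run it beside vector, wild type and K78I at matched protein levels, treating K78I as the partial-activity condition.

Next, he should measure phospho-SIK or phospho-AMPK against vector, since residual activity may vary with substrate and expression. Diluting wild-type lysate into knockout lysate will show whether the assay detects less than 10% of normal signal. Otherwise, a blank lane says little.

He should then score each phenotype as (mutant − vector)/(wild type − vector). For RNA, he should use log expression of genes that wild type clearly changes. Responses can saturate, so full rescue does not imply full activity.

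The two mutants must be read together. Rescue by K78I alone suggests that low activity suffices, rescue by neither suggests that more is needed, and rescue by both supports kinase independence. He should expect D194A to resemble the knockout transcriptionally. The case for anti-PD-1 response is less direct, so he should treat D194A tumors too.

Wherever a mutant fails, he should confirm normal localization and binding to STRAD and MO25, since a damaged protein could lose scaffolding as well. Rescue of the knockout by a constitutively active substrate would strengthen a catalytic explanation.

For now, the slide should read, "Hypomorphic K78I restores anti-PD-1 response and most transcription, but not growth suppression." He can add that this is consistent with different activity thresholds, which have not been titrated, and that excluding scaffolding requires an inactive allele.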